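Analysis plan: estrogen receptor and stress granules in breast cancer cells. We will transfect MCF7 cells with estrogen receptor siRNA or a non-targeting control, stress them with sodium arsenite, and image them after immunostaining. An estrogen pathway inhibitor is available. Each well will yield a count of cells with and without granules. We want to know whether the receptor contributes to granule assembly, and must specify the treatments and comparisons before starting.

The primary comparison will be a time course under estrogen pathway inhibition plus mild arsenite. Receptor knockdown delays assembly in MCF7 cells stressed under such inhibition, and a single late measurement can miss a delay. In the parallel case of androgen receptor knockdown in LNCaP prostate cells, the lag is visible at 30 and 60 minutes, fades by 75 minutes, and disappears above about 100 µM arsenite. We will therefore not rely on the usual high-dose endpoint.

1. We will verify knockdown and pretreat both groups with the inhibitor. Our starting conditions will be 24 hours of pretreatment followed by 20 µM arsenite. These values come from prostate cells and need checking in MCF7.

2. We will include vehicle, inhibitor alone and arsenite alone, and check that only the combination induces granules in control cells. If arsenite alone does so, we will first try less. If nothing does, we will titrate arsenite with and without inhibitor.

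3. We will fix parallel wells 30, 60 and 75 minutes after adding arsenite, again borrowing the prostate schedule, and stain for G3BP1 with YB-1.

4. Separate wells will receive high-dose arsenite to show that both groups can form granules. Equal responses there will not count against a delay.

5. At each time, we will divide granule-positive cells by cells scored and compare knockdown with control. We will not pool the times, because that would blur an early gap.

6. Before attributing a lag to the receptor, we will reproduce it with an independent siRNA and check that major granule protein levels are unchanged. One siRNA alone cannot exclude an off-target effect.

If an early gap passes these checks and then closes, we will report that receptor knockdown delays assembly. We will not describe the receptor as required.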